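Density separation is meant to tell us how much soil carbon is held on minerals. The soil is sorted in a heavy salt solution, and the sunken fraction is rinsed. Unfortunately, carbon escapes with the rinse water, so the answer comes out low. Any collection step can do this if it sheds part of the target.

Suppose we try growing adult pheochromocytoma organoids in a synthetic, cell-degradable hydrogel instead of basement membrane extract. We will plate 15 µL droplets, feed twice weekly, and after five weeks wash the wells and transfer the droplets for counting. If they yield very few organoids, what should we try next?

We too would be counting only what survives washing and transfer. The droplet is our mineral fraction, and the washings and vacated well could hold the missing yield. We might reject a perfectly useful gel.

In basement membrane extract, these organoids can emerge outside the dome from about two weeks, while cells inside contract into a separate cluster. That is only a suspicion for the new gel, so test it before reformulating. Repeat the culture with weekly wall-to-wall scans at 4×, and examine the medium removed at each feed. Collect the final medium and floor rinse, and count their organoids separately from those in the droplet, excluding dense clusters. This should show whether growth or collection was failing.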